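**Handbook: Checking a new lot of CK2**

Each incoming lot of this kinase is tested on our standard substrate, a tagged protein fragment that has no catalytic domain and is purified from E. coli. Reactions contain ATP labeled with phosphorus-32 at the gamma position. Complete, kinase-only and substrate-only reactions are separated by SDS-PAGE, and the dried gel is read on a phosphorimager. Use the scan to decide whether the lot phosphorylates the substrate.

1. Use the substrate as purified. Phosphate attached by the bacteria can masquerade as product in a mobility-shift assay, but it is unlabeled and gives no signal in this scan.
2. Measure the radioactivity in the substrate band and subtract the local background, because only phosphate transferred during the reaction carries the label.
3. Inspect that position in both control lanes, since the signal should require kinase and substrate together.
4. Record the lot as active if the complete reaction clearly exceeds the controls. Previously occupied sites could lower incorporation, but they cannot create it.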